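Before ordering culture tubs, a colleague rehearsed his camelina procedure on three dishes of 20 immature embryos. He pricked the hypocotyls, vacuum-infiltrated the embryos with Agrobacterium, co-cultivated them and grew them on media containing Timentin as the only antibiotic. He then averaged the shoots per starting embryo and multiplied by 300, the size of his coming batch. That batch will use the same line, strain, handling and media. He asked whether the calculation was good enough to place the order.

Most people would multiply the pilot average by the batch size, just as he did, and here that is correct.

Simple scaling goes wrong when the pilot leaves out wounding or inoculation and the real batch includes both. The two can act together in immature camelina embryos, giving perhaps twice as many shoots as pricking alone, or somewhat more. That response is not widely confirmed, which is a reason to measure it in one's own material. His rehearsal embryos were pricked, infiltrated with Agrobacterium and grown without selection, so any gain or damage from the procedure is already in his counts. Timentin suppresses the bacteria and does not select for transformed shoots.

He can complete the order in the ordinary way.

1. Confirm that each dish's adventitious shoot total was divided by all 20 embryos, including those that produced nothing.
2. Take the mean of the three dish yields and multiply it by 300 to forecast the shoot total.
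3. Repeat the multiplication with the poorest and best dishes. This gives a rough planning range, though it is not a confidence interval.
4. Divide the upper figure by the number of shoots that one tub holds, round up, and order that many tubs with the usual spares.
5. Keep embryo stage, bacterial density, vacuum treatment and co-cultivation the same as in the rehearsal.
6. Count again while the shoots are elongating, and pour only as much rooting medium as that count requires.

He should neither subtract an allowance for infection nor multiply by a stimulation factor, since either would count the effect of inoculation twice. A later change of genotype or strain would call for a fresh pilot, and adding hygromycin would call for a separate estimate. For the batch he has described, the calculation stands and the order can go in.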